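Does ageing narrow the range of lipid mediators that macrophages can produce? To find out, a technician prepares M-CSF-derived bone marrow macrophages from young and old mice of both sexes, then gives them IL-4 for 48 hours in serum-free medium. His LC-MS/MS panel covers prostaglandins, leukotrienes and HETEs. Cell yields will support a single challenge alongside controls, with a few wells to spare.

**Why might a standard ionophore challenge mislead him?**

Fifteen minutes with 2.5 µM A23187 may barely engage polarised mouse marrow macrophages. Minor products could then be undetectable at both ages, concealing a real difference.

**What is the better default?**

Sterile-filtered medium conditioned by *Staphylococcus aureus* tends to elicit considerably more COX and 5-, 12- and 15-LOX products. He should use one ready-made batch at 1% v/v in PBS with 1 mM calcium chloride for 3 hours at 37 °C, with 1% uninoculated broth as vehicle. He then collects supernatants into two volumes of ice-cold methanol with deuterated standards for extraction. Ages should be compared within each sex, since female cells may make severalfold more.

**What should he verify before interpreting an absent product?**

Support for this choice is thin and varies between laboratories. Using his spare wells, he should check that stimulated amounts divided by vehicle amounts, both per unit protein, clearly exceed one for each class. He also needs viable cells and a clean cell-free stimulus blank. Even IL-4 does not guarantee abundant 12/15-LOX products.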